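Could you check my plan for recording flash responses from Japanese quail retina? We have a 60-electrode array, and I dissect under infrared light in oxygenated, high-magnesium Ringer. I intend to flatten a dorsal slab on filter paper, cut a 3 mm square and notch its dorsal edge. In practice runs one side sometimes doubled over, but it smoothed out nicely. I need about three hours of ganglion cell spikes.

Cut a rounded piece instead, and sketch its orientation rather than notching it. In chick retina, corners tend to start spreading depression, a wave of depolarisation that can suppress responses across the whole piece, even in high magnesium. Take 2–3 mm from an area that has never folded, going smaller if necessary, because smoothing a fold does not undo the injury. Round every corner before transfer. This advice rests on practical observation in chicks and is only plausible for quail, so watch for an advancing milky front and confirm that repeated flashes give stable responses.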